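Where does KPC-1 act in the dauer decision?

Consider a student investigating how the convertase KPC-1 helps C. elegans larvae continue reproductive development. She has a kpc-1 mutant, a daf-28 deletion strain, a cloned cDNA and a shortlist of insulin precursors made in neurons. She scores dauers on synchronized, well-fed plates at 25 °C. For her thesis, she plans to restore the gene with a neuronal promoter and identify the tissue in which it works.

Neuronal rescue alone cannot settle this question. Convertases sometimes rescue from tissues that do not detectably make their substrates, possibly because enzyme and precursor meet after secretion. In insulin-dependent dauer formation, intestinal expression can work at least as well as neuronal expression. The experiment therefore needs seven steps.

1. Sensitize the background with the daf-28 deletion. A convertase single mutant may look normal, probably because it loses both agonists and antagonists.
2. Map enzyme and substrates separately, using reporters that preserve genomic context. KPC-1 occurs in intestine as well as neurons.
3. Express the enzyme in neurons, intestine and a tissue where the map shows none. The last tests action at a distance. Because any of them might rescue, use non-transgenic siblings as negative controls.
4. Calculate fractional rescue as (M − T)/(M − B), where M, T and B are the dauer frequencies of the double mutant, transgenic animals and daf-28 single mutant. Compare expression levels before ranking tissues.
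5. Check promoter specificity with a cell-bound component, such as the insulin receptor in its own mutant background. In this assay, expect receptor rescue from intestine but not from neurons or muscle.
6. Delete the proposed substrates to see whether distant rescue depends on them. Blot tagged substrate from rescued animals beside enzyme-null and uncleavable controls. Run both reducing and non-reducing gels for disulfide-linked peptides, since a terminal tag on a reducing gel can miss a failed distal cut.
7. Remove endogenous kpc-1 from each candidate tissue and repeat rescue with single-copy transgenes. This establishes where the enzyme is normally needed.

Steps 3 and 7 matter most and should be repeated for each new phenotype. Laboratories obtain different results for unknown reasons, and some phenotypes rescue completely from particular neurons while intestine or other neurons fail. Evidence for distant rescue is narrow, extracellular cleavage remains an inference, and overexpression or alternative substrates could contribute.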